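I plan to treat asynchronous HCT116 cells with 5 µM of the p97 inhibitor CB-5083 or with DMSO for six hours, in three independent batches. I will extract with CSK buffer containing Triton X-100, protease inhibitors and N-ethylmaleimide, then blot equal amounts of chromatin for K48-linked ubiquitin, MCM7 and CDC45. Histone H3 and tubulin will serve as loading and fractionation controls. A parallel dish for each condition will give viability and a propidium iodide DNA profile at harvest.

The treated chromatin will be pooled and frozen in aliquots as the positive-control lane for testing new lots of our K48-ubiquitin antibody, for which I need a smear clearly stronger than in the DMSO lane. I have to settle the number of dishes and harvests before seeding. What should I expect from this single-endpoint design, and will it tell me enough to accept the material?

With p97 inhibited, K48-modified proteins that would normally be pulled off chromatin and degraded should remain there. Six hours at 5 µM ought to give a clearly stronger high molecular weight smear than DMSO, and I am fairly confident of that. Modified MCM7 may appear as a faint ladder, while CDC45 could change little, since only some cells will have terminated replication during treatment. Neither result determines whether the material is useful.

The conjugates could be lost during extraction, but N-ethylmaleimide should block most of the deubiquitinases that would trim them. Some will leave in the Triton supernatant, which matters only if too little remains in the pellet, and the blot measures that directly. Conversely, ubiquitinated aggregates may sediment with the chromatin even when tubulin looks clean. That would complicate a claim about chromatin substrates, but they still carry K48 chains and will serve for testing an antibody.

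The same reasoning applies to a shifted cell cycle or early stress response. Either could contribute to the smear without making it a worse positive control. Extensive death could cost me material through detachment, but I doubt there will be much by six hours, and the parallel dishes will show it. A time course would locate the peak of accumulation, which I do not need. Pooling means every antibody lot will see the same preparation, and single-use aliquots avoid repeated thawing.

The single endpoint is enough, so I will go ahead as planned. Each batch needs one extraction dish and one parallel dish per condition, making four dishes per batch and twelve in all, with one six-hour harvest for each of the three batches. I will accept each treated batch whose smear is clearly stronger than its matched DMSO lane with our current antibody lot, with comparable H3 and little tubulin, then pool and freeze those that pass.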